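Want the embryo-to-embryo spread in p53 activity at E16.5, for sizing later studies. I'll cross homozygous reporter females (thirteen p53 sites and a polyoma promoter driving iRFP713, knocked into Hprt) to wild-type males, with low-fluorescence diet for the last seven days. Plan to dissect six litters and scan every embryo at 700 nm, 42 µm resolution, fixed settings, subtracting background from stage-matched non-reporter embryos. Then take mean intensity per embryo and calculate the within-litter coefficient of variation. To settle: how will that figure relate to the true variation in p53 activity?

With littermates, fixed settings and background subtracted, the obvious reading is that the CV reflects variation in p53 activity plus a little measurement noise.

However, Hprt is X-linked. Every son from this cross carries the reporter on his only X, whereas every daughter is heterozygous and silences it in roughly half her cells. Averaging over the embryo smooths out the patches but leaves females about half as bright as males at equal p53 activity. An even mix of intensities of 1 and 0.5 has a mean of 0.75 and a standard deviation of 0.25, giving a CV of roughly 33% with no p53 variation at all. A true CV of 15% would read as roughly 37%, inflating sample sizes about sixfold.

The pooled figure will therefore overestimate the true spread, and litters will probably look bimodal. Sex each embryo by PCR and calculate the CV within sex and litter. Use the male value for sizing studies in males, since skewed inactivation adds further scatter among females.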